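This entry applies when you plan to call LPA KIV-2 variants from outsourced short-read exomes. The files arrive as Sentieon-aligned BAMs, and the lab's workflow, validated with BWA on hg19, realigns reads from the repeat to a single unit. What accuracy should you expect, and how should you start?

Most people would extract straight from the delivered BAM. Expect that to cost accuracy, potentially around 20 percentage points of F1 (combined precision and recall).

1. Check the header against our aligner, version, options and reference, because which difference causes the loss is unknown.
2. For any mismatch, including these Sentieon files, remap all reads to whole-genome hg19 with our BWA command. The first alignment determines which reads get extracted, and realignment cannot restore the rest.
3. Run the usual extraction and calling on the remapped files only.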